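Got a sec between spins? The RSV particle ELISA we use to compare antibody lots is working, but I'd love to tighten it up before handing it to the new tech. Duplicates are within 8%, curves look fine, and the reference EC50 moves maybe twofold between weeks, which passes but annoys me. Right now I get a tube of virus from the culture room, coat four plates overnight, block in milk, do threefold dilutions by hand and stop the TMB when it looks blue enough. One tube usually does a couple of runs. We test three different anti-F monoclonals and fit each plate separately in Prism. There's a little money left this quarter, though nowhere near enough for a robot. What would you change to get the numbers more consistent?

I'd start with the virus, since changing tubes and reusing them is the likeliest source of weekly drift. Prefusion F can largely disappear within days, even refrigerated, which can affect your three monoclonals differently. Get one large batch, mix well, freeze single-use aliquots at −80 °C, and titrate the coating once. If any monoclonal prefers prefusion F, use unsonicated virus fixed at harvest and dialyzed before freezing. Try 0.05% formaldehyde for 12 to 24 hours at room temperature, checking that all three still bind.

Next, stop the TMB at a fixed time, say ten minutes, with the substrate at room temperature.

Put the matching reference lot on every plate and report potency relative to it, fitting both curves with shared top, bottom and slope once you've checked they're parallel. That cancels most remaining drift.

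Spend the money on the virus batch and an electronic multichannel, then have the new tech do three runs alongside you.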